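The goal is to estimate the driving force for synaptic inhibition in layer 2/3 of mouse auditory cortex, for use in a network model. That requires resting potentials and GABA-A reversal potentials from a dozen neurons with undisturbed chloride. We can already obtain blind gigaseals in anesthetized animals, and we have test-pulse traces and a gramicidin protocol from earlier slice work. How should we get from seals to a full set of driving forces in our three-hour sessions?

Each driving force requires electrical access, so begin with how access arises. Gramicidin pores conduct in parallel. With N pores of conductance g, series resistance is approximately Rs = Rpipette + 1/(Ng), which falls as pores accumulate.

With warm, fresh, concentrated gramicidin, a good cortical patch drops from around a gigaohm to around 50 MΩ within 10 minutes. One still above 100 MΩ then reportedly never becomes usable. It follows that a slice allowance of 30–60 minutes spends an extra 20–50 minutes on every failure, time you need for reaching a dozen cells.

1. Just before recording, warm the internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add gramicidin to 80 μg/mL from 4 mg/mL DMSO stock, vortex for 40 seconds, sonicate for 20, and back-fill.
2. Time from the gigaseal, applying −10 mV steps every 30–60 seconds.
3. At step onset, the voltage change falls across Rs, so Rs in MΩ = 10/peak current in nA. Average the estimates from the observed peak and an exponential fit extrapolated to onset.
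4. Record once Rs plateaus below 100 MΩ. **If it is higher at 10 minutes, change pipettes**, even if it is creeping down.
5. Keep online compensation off, since it risks rupture in vivo. Find the reversal using Vm = Vcommand − 0.9 × I × Rs, then subtract it from the resting potential to obtain driving force.
6. Because rupture admits pipette chloride, reject cells whose reversal shifts suddenly and lastingly toward 0 mV. Deliberate break-in afterward should cause that shift.

The deadline comes from limited experience in one laboratory, so plot Rs over time for all early attempts. If most fail, remake the solution first. If successes crowd the deadline, follow a few slow patches and extend it only if they prove usable.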